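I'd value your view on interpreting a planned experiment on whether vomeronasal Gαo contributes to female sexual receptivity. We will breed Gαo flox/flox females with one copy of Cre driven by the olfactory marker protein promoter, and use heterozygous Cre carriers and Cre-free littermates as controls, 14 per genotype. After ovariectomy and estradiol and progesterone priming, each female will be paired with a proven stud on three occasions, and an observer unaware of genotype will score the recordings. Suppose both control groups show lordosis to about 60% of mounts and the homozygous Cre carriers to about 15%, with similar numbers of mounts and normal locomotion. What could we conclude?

A fall in lordosis from 60% to 15% is large, and the design removes several ordinary explanations. Hormone replacement bypasses ovarian differences, similar mount numbers indicate comparable male attention, and normal locomotion argues against general debility. Taking homozygous and heterozygous to refer to the floxed allele, both Cre groups carry one copy of Cre, so the normal heterozygotes also control for Cre itself and any loss of one OMP allele.

One concern is deletion in the brain, since Gαo is abundant in the hypothalamic and amygdala circuits governing lordosis. To explain this result, recombination would have to affect a substantial or critical part of those circuits. OMP expression is overwhelmingly concentrated in mature nasal sensory neurons, with only sparse expression centrally, so this is an unlikely explanation. A Cre reporter in brain sections would provide a simple check.

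A closer alternative is the main olfactory epithelium, where this Cre is active and whose input also supports receptivity. However, ordinary odour transduction there relies on Gαolf, and deletion occurs as neurons mature, so a severe loss of smell is not expected. Basal vomeronasal neurons, by contrast, depend directly on Gαo to signal through V2R receptors, including the receptor for the lordosis-promoting male peptide ESP1. A subtle main olfactory contribution remains possible, but the vomeronasal defect explains the result much more directly.

The result would support the conclusion that Gαo in OMP-expressing sensory neurons is needed for normal receptivity in hormone-primed females, most probably through the basal vomeronasal pathway. The remaining lordosis shows that the requirement is not absolute. Because deletion is long-standing, the experiment would not distinguish failed signalling during mating from earlier neuron loss or altered circuit maturation, nor would it identify the pheromone involved.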